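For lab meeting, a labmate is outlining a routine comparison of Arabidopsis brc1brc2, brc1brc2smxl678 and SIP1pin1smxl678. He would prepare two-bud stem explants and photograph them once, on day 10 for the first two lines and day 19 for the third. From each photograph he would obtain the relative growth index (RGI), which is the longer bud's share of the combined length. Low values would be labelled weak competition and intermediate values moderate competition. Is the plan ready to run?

The labels would be unreliable for two of the three lines. In SIP1pin1smxl678, one bud often dominates, then halts, and the second grows, leaving a low RGI. This relay also happens within 10 days in brc1brc2smxl678, where RGI stays intermediate. It is not evident in brc1brc2 over 10–12 days. Similar scores across his panel could therefore stand for quite different behaviour, because RGI falls whenever the shorter bud catches up, however long it waited.

The essential change is to photograph the same identified explants every day up to each endpoint and measure both buds in every image.

He should then pick out the explants in which a bud grows more than 2.5 mm/day, restrict RGI to them, and give the percentage active for each line.

Next, he should chart top length against bottom length for each explant, connecting one day to the next. Concurrent growth appears as a diagonal, and sustained dominance as a run along an axis. A relay appears as a run along an axis followed by a turn toward the diagonal. The charts show order and leave the RGI values as they are.

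The reason for the wait is less certain than the pattern. Lone brc1brc2smxl678 buds start promptly, which supports suppression by the leader in that line. SIP1pin1smxl678 activates very slowly, so its buds could also be starting independently at different times and growing only briefly. If he finds relays and needs to distinguish these explanations, he can begin by trying early removal of the leader in a subset, with the adjoining leaf left on. A second bud that starts ahead of those in intact controls would argue for suppression, and no shift would argue for its own delay.

He should run the experiment with daily photographs. For every line showing relays, he should present the charts beside RGI and drop the labels based on the score alone.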